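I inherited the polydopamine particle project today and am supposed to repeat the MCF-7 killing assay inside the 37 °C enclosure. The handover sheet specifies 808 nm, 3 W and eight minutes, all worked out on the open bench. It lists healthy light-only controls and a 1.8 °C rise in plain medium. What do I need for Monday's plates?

I'm tempted to call 38.8 °C a harmless thermal dose, but that bulk figure may understate what cells under the beam experience. Starting warm could cut their tolerance to a third or a fifth, so I should expect 3 W to hurt them. That factor is only loosely established, and I'll measure ours. Monday's plates get no particles, just 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W in the enclosure. On Tuesday I'll compare metabolism and cell counts against the 0 W wells, then confirm a setting below the first dip.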